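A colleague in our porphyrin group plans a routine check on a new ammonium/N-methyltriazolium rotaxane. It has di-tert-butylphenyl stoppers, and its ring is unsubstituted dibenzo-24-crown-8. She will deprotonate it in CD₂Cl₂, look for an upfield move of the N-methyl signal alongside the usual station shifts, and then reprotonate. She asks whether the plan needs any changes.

Her prediction is right. The methyl is known to go the other way, downfield on deprotonation, when the crown carries an amide-linked zinc tetraphenylporphyrin. Her ring is unsubstituted, so there is no attached porphyrin to shield or deshield those protons in either state. She should see the methyl move upfield as the ring arrives, with the triazolium C–H and neighbouring CH₂ moving downfield and the CH₂ groups around the ammonium moving upfield. Her acid step already covers reversibility. I would approve the plan as written.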